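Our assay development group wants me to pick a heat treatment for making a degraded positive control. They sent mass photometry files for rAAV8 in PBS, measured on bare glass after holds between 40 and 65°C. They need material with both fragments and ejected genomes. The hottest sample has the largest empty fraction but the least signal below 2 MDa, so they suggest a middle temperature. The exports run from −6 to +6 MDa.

The hottest sample looking cleanest suggests that its VP1/VP2-containing capsids have started sticking. That would suppress the false low-mass counts accompanying repeated unbinding, which blanks cannot capture. Before picking a temperature, I'll calculate unbinding/(binding + unbinding) from mirrored capsid windows. If positive and negative low-mass counts both follow it, the middle samples may offer only background, so I need sedimentation evidence of fragments. I'll also check genome-sized peaks with nuclease and repeat the heating with verified empty-free stock, because losing full capsids raises the empty fraction without any ejection.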